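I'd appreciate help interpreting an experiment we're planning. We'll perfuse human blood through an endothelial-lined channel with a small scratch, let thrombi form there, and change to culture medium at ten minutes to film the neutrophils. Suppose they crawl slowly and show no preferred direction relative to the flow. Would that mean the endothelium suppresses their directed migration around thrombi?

Add a channel that keeps receiving whole blood before you attribute anything to the endothelium. On collagen in hirudinated human blood, washing out at 200 s⁻¹ or halting flow is enough to slow healthy neutrophils and remove their upstream preference. That may not carry over to endothelium, but it gives your supposed result a competing explanation.

Split blood from each of a few healthy donors between two lined channels, with dyes already added. Use the same shear rate in both, starting at 100 s⁻¹, and confirm an upstream bias. At ten minutes, change one to medium and the other to more blood. Compare speed and direction at equal elapsed times.

A decline only in medium implicates the wash, so keep the blood. A decline in both points to time or the changeover. If both hold up, medium is acceptable for that interval. If no bias appears even in blood, the wash can't explain its absence. To test the endothelium's contribution, compare lined and collagen-only channels with whole blood flowing through both.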